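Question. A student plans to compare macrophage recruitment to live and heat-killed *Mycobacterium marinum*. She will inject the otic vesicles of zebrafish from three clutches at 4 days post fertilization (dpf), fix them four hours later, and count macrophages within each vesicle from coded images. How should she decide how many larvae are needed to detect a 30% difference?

Model answer. A sample size calculation assumes that the sampled region contains the response. When responders stop short of that region, replication only gives a more precise estimate of the portion that got in.

Her region is the vesicle, which macrophages enter less readily at 4 dpf than at 3 dpf, gathering around it instead. Even a large experiment could therefore make unequal stimuli seem alike. The undercount has no established size, so she cannot correct it arithmetically.

She should settle the outcome first. She can inject at 3 dpf and keep her interior count, or stay at 4 dpf and sum the interior and a surrounding band. The band should end where macrophage densities in infected and mock-injected pilot larvae converge. With that width fixed, she should calculate numbers from the mock-subtracted response and the variability of the summed counts.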